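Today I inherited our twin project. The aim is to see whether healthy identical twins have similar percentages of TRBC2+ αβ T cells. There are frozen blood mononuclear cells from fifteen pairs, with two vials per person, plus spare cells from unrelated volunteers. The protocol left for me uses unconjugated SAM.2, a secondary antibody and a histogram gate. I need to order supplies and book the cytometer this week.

My result depends on differences between people, so an error that changes by donor would be especially damaging. SAM.2 can produce one. Dim TRBC2+ cells blend into the negatives, and a true value near 60% might read almost correctly in one person and near 40% in another. A histogram cannot tell me which has happened, even with a fluorescence-minus-one control. The evidence is thin and not consistent between labs, so I will test our reagent on the spare cells.

First, I will add directly conjugated JOVI.1 to see TRBC1 in the same tube, alongside CD3, TCRγδ and a viability dye. I must verify that JOVI.1 stays as bright in the mixture and that the secondary recognizes only the TRBC2 antibody.

Next, I will select live, single CD3+TCRγδ− lymphocytes from several volunteers. Nearly all should carry one chain or the other. I will accept two distinct clouds, around 1–2% double positives, double negatives no higher than about 3%, and a TRBC2+ percentage within a few points of the TRBC1-negative percentage. A believable TRBC2:TRBC1 ratio near 1.6 is not enough.

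A crowded double-negative corner beside a crisp TRBC1 cloud would point to missed TRBC2+ cells. In that case I will put JX1.1 or KFNM through the same test. Dividing by single positives would not rescue the count, because the cells discarded would be mostly TRBC2+.

With a passing panel, I can thaw the twins' cells and calculate 100 × TRBC2+ / all αβ T cells, double negatives included.

Only if no reagent passes will I substitute TRBC1-negative cells in that numerator, cutting at the valley between two clean peaks and marking the values as inferred. This is defensible because the cells are healthy and unstimulated. It leaves out dual-positive cells, and any leftover γδ cells or unstained TRBC1+ cells push it upward.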